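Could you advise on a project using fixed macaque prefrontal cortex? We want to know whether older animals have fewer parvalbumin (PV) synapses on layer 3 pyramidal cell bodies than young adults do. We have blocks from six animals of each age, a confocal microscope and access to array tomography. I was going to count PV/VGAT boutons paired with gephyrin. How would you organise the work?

Find out first whether gephyrin marks enough of your synapses. On pyramidal somata in mouse somatosensory cortex, it is undetectable at about a fifth to a third of inhibitory synapses, including PV ones, so requiring it lowers the count. Even there the results vary by lab, and macaque cortex has to be tested in its own right.

Use about three animals of each age. Without viewing gephyrin, select about 100 PV/VGAT contacts per animal with GABA-A receptor α1 facing the soma. Then score gephyrin in every plane, using nearby dendrites to control staining and shifted channels to estimate chance overlap.

If nearly all are positive at both ages, well above chance, keep your plan. If they aren't, and high-resolution imaging confirms that the negatives are synapses, switch to array tomography on 70 nm sections. A practical rule, though not one tested against alternatives, is GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent α1 on at least one. Compare the ages on those counts, scoring PV and gephyrin separately.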